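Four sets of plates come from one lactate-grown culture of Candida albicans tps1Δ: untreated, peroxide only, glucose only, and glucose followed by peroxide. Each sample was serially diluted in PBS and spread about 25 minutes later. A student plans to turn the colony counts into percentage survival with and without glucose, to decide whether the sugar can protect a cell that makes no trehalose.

A colony requires a cell to survive both the flask and the dilution tubes. With N live cells, a plated fraction f and dilution survival d, the expected count is C = N × f × d.

After correcting for f, dividing stressed by unstressed counts gives:

Measured survival = true survival × r, where r = d(stressed) / d(unstressed).

Comparing pretreatments then gives:

Measured protection = true protection × r(glucose) / r(no glucose).

Ordinary normalization assumes these extra factors equal one. But this mutant dies in PBS, apparently from hypoosmotic shock, and either treatment could alter that loss. Even harm from glucose could look like protection.

The four counts cannot separate N from d, and no general correction exists. Therefore, hold cells from every condition for 25 minutes in PBS, growth medium and 1 M sorbitol, plate them, and estimate d as each count divided by the medium count. Repeat the experiment in sorbitol if its d stays near one. Use matched prototrophic mutant and control strains, and lower the mutant's peroxide dose until changes in either direction are measurable.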